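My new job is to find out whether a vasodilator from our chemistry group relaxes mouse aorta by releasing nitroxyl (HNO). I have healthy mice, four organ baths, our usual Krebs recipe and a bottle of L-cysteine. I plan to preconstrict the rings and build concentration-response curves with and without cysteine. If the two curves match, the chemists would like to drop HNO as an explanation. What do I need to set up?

These curves come from a competition in the bath: cysteine has to catch HNO before it acts on the tissue. Matching curves could mean either that HNO plays no part or that the scavenging failed.

Such failure does happen. In healthy rat mesenteric arteries in Krebs without a chelator, 3 mM cysteine leaves relaxation to Angeli's salt, a known HNO donor, uninhibited, even when added only five minutes beforehand. With EDTA the inhibition returns, probably because trace metals are tied up. That rescue isn't established for mouse aorta or for our compound, so I need to check my own preparation.

First, I'll put EDTA in the Krebs for every bath. I'll begin at about 26 µM, which is simply the conventional amount, and be ready to adjust it.

Second, I'll run full Angeli's salt curves with and without 3 mM cysteine. They must use the same buffer and the same group of mice as the compound. I can't borrow a control from another group, since diabetic rat mesenteric arteries show inhibition in the very buffer in which healthy ones lose it.

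Third, I'll compare both pEC50 and maximal relaxation. A move to the right counts, and so does a lower plateau. If I see neither, my assay is missing a known donor and needs attention before I trust a negative from it.

Fourth, once the control works, I'll test the compound under identical conditions and read its curves the same way. Inhibition would support HNO without proving it, because cysteine also inhibits sulfide donors in rat mesenteric arteries, even with EDTA present.

Any chelator-free negative without its own positive control goes down as inconclusive. I'll tell the chemists that matching curves argue against HNO only when I can show them an inhibited Angeli's salt curve alongside.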